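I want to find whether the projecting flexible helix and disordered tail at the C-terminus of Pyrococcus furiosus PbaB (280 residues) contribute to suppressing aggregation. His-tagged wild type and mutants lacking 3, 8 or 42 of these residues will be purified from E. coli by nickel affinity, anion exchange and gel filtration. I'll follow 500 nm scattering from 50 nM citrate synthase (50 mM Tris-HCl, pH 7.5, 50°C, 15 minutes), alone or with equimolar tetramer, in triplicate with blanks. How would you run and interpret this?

Let's follow PbaB first. We'd put the tag at the N-terminus, leaving the tail free, and check intact masses so that our wild type isn't already clipped. Could deleting 42 residues break the tetramer? A projecting helix is unlikely to hold the core together, and gel filtration will show us. A Pyrococcus core should also stay folded at 50°C, with PbaB-only blanks revealing any exception.

Now we follow citrate synthase, which unfolds and then aggregates, binds PbaB or sticks to the cuvette. Settling or adsorption could lower scattering, but would have to differ substantially between nearly identical variants to mislead us. That seems unlikely over 15 minutes, and we can check that protected enzyme remains in the supernatant.

So we can run this as planned, setting the Tris pH at 50°C, matching storage buffers and adding citrate synthase last to prewarmed 50 nM tetramer (200 nM subunits). We subtract blanks and normalise to citrate synthase alone. Provided wild type protects, weaker protection after removing 3 or 8 residues implicates the tail end, while a loss only after removing 42 implicates the helix-containing segment. Equal protection means these residues are dispensable at this ratio, and if suppression is complete throughout, we'd lower PbaB to expose smaller contributions.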